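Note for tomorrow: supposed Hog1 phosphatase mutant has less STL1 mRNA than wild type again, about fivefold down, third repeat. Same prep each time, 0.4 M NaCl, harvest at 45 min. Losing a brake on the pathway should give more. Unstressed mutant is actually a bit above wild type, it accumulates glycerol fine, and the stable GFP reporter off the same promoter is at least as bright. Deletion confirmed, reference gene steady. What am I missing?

I'm probably missing the peak. At 0.4 M NaCl, STL1 mRNA peaks at around 10 to 20 min and falls quickly as glycerol restores turgor, so 45 min measures the tail. A mutant with raised basal Hog1 activity could be partly preadapted, recover sooner and shut off earlier. With such a short-lived transcript, a modest head start could give fivefold. That also fits the GFP, which records cumulative output, and three repeats at one time point would all share the problem.

Tomorrow I'll run both strains at matched OD and sample at 0, 5, 10, 15, 20, 30, 45 and 60 min. I'll filter and snap freeze without a water wash, then plot everything against unstressed wild type, since the mutant's higher baseline would shrink its own fold induction. I should take parallel samples for phospho-Hog1 and intracellular glycerol, and run GPD1 on the same cDNA.

A normal or higher peak with an earlier fall would settle it. If STL1 is low throughout, I'll measure GFP mRNA in those samples. Normal reporter mRNA would point to the native locus or STL1 transcript stability. If both are low, induction really is weaker, and the brightness may be GFP made before the salt, so I need an unstressed fluorescence reading too.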